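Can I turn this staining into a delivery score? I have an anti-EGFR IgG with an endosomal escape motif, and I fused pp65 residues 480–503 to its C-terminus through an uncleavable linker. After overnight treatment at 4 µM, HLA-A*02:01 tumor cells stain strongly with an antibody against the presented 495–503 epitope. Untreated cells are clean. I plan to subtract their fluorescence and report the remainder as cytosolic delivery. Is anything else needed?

Rebuild the fusion with pp65 480–516 before scoring anything. Your insert stops at 503, the epitope's C-terminal anchor, so it can load surface HLA without entering the cell, even with an uncleavable linker. That could account for most of your staining, and subtracting untreated cells does not remove it.

The 13 added native residues block outside loading and make presentation require a proteasomal cut. Don't settle for a token extension, since tails under seven residues can abolish presentation after uptake too. Keep your upstream flank.

Incubate the old and new fusions with cells at 4 µM, for 3 hours at 4 °C and separately for 18 hours at 37 °C. A usable reporter stains only in the warm condition. The length guidance comes from one antibody platform, so try a 16-residue tail alongside.

Then confirm that an escape-deficient carrier and EGFR-negative, HLA-matched cells both give background, and that TAP knockout substantially lowers staining. Score delivery with the construct that passes, even if it is dimmer than your original.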